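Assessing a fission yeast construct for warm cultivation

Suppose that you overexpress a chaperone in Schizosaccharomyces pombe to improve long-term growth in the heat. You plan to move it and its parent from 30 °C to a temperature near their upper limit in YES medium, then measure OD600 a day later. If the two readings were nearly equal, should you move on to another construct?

Readings like these come from a single endpoint, taken on cultures that were at a comfortable temperature only a day earlier. They describe the first hot batch, and later batches can tell a different story. In CEN.PK-derived Saccharomyces cerevisiae growing in YPD at 40 °C, a strain with Kluyveromyces marxianus ERG1 in place of its own shows no detectable density gain for two daily passages, then leads from the third through the seventh. Whether a chaperone in fission yeast behaves that way is unsettled, so use the following as a starting procedure and give day three no special weight.

1. Confirm that the parent is impaired but still grows at your test temperature.
2. Preculture five colonies of each strain at 30 °C, and start each in the heat at OD600 0.1.
3. Every 24 hours, record the density and dilute back to 0.1 in fresh YES, keeping the temperature unchanged. This repetition is the essential step.
4. Compare the strains at every passage using a two-sided Welch's t-test.

Continue for about seven passages, checking that successive densities have become steady. Move to another construct if there is still no advantage by then.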